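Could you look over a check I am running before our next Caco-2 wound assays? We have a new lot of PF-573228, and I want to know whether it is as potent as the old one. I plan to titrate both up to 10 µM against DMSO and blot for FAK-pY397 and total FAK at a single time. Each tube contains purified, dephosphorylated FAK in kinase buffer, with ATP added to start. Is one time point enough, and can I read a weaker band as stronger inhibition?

Yes to both, provided the reaction and the blot are in their linear ranges.

Extra sampling matters when this drug is given to living cells. In Caco-2 cultures it can raise phospho-ERK within an hour and keep it high at 24 hours while pY397 and migration decrease. Other systems show a fall or no change, so the direction needs checking early and late in whichever cells you use. Your tubes, however, hold purified FAK, with no ERK and no signaling network to respond. An ordinary endpoint titration answers your question.

1. Choose a reaction time at which pY397 is still rising steadily in DMSO. Use your established time if you have one, or find it with a short pilot, since a reaction that has plateaued will understate inhibition.
2. Prepare matching threefold dilutions of both lots, starting at 10 µM and going low enough to reach uninhibited activity. Keep DMSO equal in every tube.
3. Include a DMSO reaction to define full activity and a tube without ATP to define background.
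4. Preincubate enzyme and inhibitor for a fixed period, then add ATP. Use the same enzyme and ATP concentrations throughout, because they affect apparent potency.
5. Stop every reaction after the same interval with SDS sample buffer. Blot pY397 and total FAK, with controls on each gel, and avoid saturated exposures.
6. Calculate pY397/total FAK for each tube. Remaining activity is (treated ratio minus background ratio) divided by (DMSO ratio minus background ratio).
7. Fit activity against log concentration to obtain each lot's IC50. Repeat with independently prepared dilutions, and compare the IC50 ratio and its confidence interval with a tolerance you set beforehand.

If the lots agree within that tolerance, accept the new one. If it looks weaker, check its stock concentration and solubility before contacting the supplier.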